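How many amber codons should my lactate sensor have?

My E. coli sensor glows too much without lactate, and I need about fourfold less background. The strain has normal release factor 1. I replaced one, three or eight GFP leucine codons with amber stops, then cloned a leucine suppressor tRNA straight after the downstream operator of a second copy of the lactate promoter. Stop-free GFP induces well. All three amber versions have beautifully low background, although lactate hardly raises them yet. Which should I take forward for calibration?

You can't choose yet, because an inactive suppressor would give exactly that low background. Your tRNA is made with operator RNA on its 5′ end. That extension can inactivate it completely, even in cells with working RNase P.

Rebuild the cassette as promoter, operator, hammerhead ribozyme, mature tRNA, processable trailer and terminator. The hammerhead must cut immediately before tRNA nucleotide 1, so allow no scar or spacer, and pair its 5′ arm with the tRNA's first several bases. Inserting a native leader instead is an untested idea.

This fix has not been widely validated, so compare old and new cassettes with and without lactate. Add a constitutive suppressor to show that your amber reporters work, and a cleavage-dead ribozyme to see whether cutting explains any recovery.

Then repeat your series using fluorescence per OD. Leak reduction is uninduced stop-free signal divided by uninduced variant signal. Retention is induced variant signal divided by induced stop-free signal. With release factor 1, expect one to three ambers to lower leak severalfold and cost about half your signal. Calibrate the version with the fewest stops that reaches fourfold.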